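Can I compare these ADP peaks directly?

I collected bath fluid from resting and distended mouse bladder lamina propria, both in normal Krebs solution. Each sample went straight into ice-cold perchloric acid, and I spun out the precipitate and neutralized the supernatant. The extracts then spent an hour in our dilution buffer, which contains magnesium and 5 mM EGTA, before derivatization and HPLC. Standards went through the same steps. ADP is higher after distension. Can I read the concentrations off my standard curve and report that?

Dismissing the extra ADP as a buffer artifact would throw away a usable measurement. Your standard curve is the right tool.

The worry applies when active nucleotidases from the lamina propria meet EGTA while magnesium remains available. ATP can then break down faster while ADP breakdown stops, so ADP builds up in the tube. You would not guess that from NTPDase1, the most prominent enzyme, which works with either calcium or magnesium. Reports of the effect are mixed, and anyone incubating the active mixture should check it with ATP and ADP as separate substrates.

Your samples, however, went through perchloric acid before they met EGTA. The enzymes had been denatured and spun out, so the dilution buffer had no enzyme activity to alter. While the enzymes were working, both groups were in the same Krebs solution.

Integrate the peaks, convert areas using your identically processed standards, and correct for dilution and bath volume. Then normalize to tissue weight and compare the groups as planned. This result needs no additional ion series.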